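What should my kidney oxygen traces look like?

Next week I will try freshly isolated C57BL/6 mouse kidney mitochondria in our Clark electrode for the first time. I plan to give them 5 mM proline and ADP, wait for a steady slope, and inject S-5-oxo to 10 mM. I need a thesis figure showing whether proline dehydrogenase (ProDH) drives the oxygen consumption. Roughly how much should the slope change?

An oxygen trace can stay unchanged after an inhibitor even when the intended target drives the respiration. Yours is such a case, so expect no detectable change. At those concentrations S-5-oxo slows mouse liver mitochondria but not noticeably kidney mitochondria, though both oxidise proline through ProDH. The tissues might handle the compound differently, or weak inhibition might show up only in liver. The cause hasn't been settled.

Tetrahydro-2-furoic acid (THFA) gives a dose-dependent decline in both. Keep your 5 mM proline, use 2 mM ADP at 37 °C, and work up to 10 mM THFA, with a vehicle trace for comparison. Don't boost the signal with other fuels, because glutamate plus malate masks proline's contribution and succinate synergises with it. Do test THFA separately on succinate, as you can't take specificity for granted at these doses.

Should THFA also leave the slope alone, check directly that it all but eliminates ProDH activity in your conditions before doubting the enzyme's role. Build your figure around the THFA titration and its controls.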